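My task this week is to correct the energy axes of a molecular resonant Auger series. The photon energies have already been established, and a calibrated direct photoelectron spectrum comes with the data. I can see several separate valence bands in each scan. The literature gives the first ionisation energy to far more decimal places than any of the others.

Those decimal places are useless if I cannot locate the origin on resonance. Core-excited nuclear motion reshuffles vibrational intensities, and picking the wrong line could cost me one to a few tenths of an eV.

So I should rank the isolated one-hole bands by how closely they keep their direct shapes throughout the series, at matched resolution. I cannot assume the winner beforehand. For the steadiest band's prominent peak, I need its direct binding energy, B, and its measured resonant kinetic energy, K. Adding hν − B − K then corrects each scan.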